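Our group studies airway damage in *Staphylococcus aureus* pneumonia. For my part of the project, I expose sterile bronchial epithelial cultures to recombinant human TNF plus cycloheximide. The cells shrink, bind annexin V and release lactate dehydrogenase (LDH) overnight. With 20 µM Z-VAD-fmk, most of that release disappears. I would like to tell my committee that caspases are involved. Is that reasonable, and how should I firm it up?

That is a reasonable conclusion. Extra care is needed when live *S. aureus* reaches the epithelial cytosol, because its protease staphopain A promotes a similar-looking death and is itself inhibited by Z-VAD-fmk. Your wells contain a defined stimulus and no bacteria, so you can proceed in the standard way.

1. Run stimulated and unstimulated cells with drug or vehicle, and include cycloheximide alone to check its toxicity.
2. Remove the matching unstimulated background from each reading. Express protection as 1 − (drug LDH / vehicle LDH), and repeat on separate days.
3. Collect cells during the first few hours and check that caspase-8, caspase-3 and PARP are cleaved before LDH rises.
4. Address the familiar host off-targets, cathepsins and calpains, by repeating with the more selective caspase inhibitor Q-VD-OPh. A caspase-8 knockout would provide genetic confirmation.

TNF plus cycloheximide is a classic trigger of apoptosis through caspase-8. Tell your committee that the protection supports caspase involvement, and call the death caspase-dependent once these checks agree.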